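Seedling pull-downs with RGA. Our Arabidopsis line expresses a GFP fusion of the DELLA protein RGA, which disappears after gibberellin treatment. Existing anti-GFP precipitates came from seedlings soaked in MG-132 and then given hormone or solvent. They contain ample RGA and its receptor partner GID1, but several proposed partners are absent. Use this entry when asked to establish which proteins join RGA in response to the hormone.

1. Follow RGA and its partners through a gibberellin time course without MG-132. Select an early harvest with measurable binding, because timing can preserve enough bait without a drug.
2. Make inhibitor-free hormone and solvent treatments your essential pair. This matters most, since proteasome inhibition can reduce a real interaction while improving bait and control bands. Good GID1 recovery cannot vouch for missing proteins, and dosing both samples may hide the hormone response.
3. Add a matching pair with MG-132 when material permits, because some partners benefit. If RGA is faint, harvest more seedlings.
4. Extract cold with mild detergent and protease inhibitors to preserve complexes. Precipitate with anti-GFP, using control IgG on hormone-treated extract to measure background.
5. Calculate (partner − background)/precipitated RGA, so that bait loss is not mistaken for weaker binding.
6. Label the earlier absences "not detected under proteasome inhibition" until retested. The concern rests on scant evidence from mammalian cells, so check it in seedlings by running treated and untreated samples together before discarding a candidate.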